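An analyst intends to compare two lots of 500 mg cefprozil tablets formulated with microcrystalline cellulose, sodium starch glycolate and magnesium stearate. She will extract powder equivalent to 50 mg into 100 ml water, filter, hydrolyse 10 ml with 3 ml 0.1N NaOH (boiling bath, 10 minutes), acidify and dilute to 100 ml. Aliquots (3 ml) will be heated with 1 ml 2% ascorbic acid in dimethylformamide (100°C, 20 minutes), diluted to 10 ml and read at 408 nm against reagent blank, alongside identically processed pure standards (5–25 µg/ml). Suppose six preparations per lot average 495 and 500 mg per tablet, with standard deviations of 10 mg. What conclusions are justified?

The dilutions put the samples in a suitable range. The extract contains a nominal 500 µg/ml, the diluted hydrolysate 50 µg/ml and the final solution 15 µg/ml, which is the middle of the calibration. Standards undergo the same hydrolysis and colour development, so those reactions need only be reproducible for the calibration to apply.

Because the standards are pure drug, it is reasonable to ask whether the excipients could bias the tablet readings. To do so, they would have to retain drug, or pass into the filtrate and affect the colour. Microcrystalline cellulose and magnesium stearate are practically insoluble in water, and sodium starch glycolate swells but largely stays on the filter. All are removed before the hot alkali step, and none is a soluble reducing sugar likely to brown. The small mass of excipient in 100 ml of water is also unlikely to hold back an appreciable share of the drug. Meaningful interference is therefore not expected.

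The means correspond to 99.0% and 100.0% of label claim, each with a relative standard deviation of about 2%. Each has a standard error of 10/√6, or 4.1 mg, giving 95% confidence intervals of approximately 484.5–505.5 mg and 489.5–510.5 mg. Both include 500 mg.

The difference between lots is 5 mg, with a standard error of 5.8 mg. This gives t = 0.87 on 10 degrees of freedom and p of about 0.4. The 95% confidence interval for the difference runs from roughly −8 to +18 mg.

The analyst can conclude that both lots assay close to their labelled content, comfortably within a typical 90–110% specification, and that there is no detectable difference in their mean cefprozil content. Any true difference is unlikely to exceed about 18 mg per tablet, or 3.6% of label claim.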